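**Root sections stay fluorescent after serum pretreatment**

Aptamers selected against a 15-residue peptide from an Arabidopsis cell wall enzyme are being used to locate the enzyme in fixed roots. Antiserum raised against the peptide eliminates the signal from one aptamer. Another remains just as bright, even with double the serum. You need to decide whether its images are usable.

Test whether the aptamer binds antibody-held peptide before discarding the images. The antibodies may all favour one end of the peptide, leaving the other free however much serum you add.

Coat protein A beads with those antibodies, incubate with or without peptide, and wash away unbound peptide. Measure aptamer retention by real-time PCR. Peptide-dependent retention, absent for the blocked aptamer, points to a second epitope.

Then stain roots with aptamer premixed with a 50-fold molar excess of recombinant enzyme. Fading supports specificity, provided an unrelated aptamer's signal holds. Meanwhile, record specificity as unresolved.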